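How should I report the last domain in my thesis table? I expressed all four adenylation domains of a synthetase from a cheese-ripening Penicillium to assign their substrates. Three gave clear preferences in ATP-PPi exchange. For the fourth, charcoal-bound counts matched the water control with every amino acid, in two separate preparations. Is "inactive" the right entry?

Exchange counts arise only from the reverse of adenylation, so a flat profile cannot establish inactivity. How often working domains behave this way is unknown, but you can test yours directly. Give it each amino acid overnight with ATP, magnesium and 150 mM hydroxylamine, which traps adenylate without any reversal. Add acidic iron(III), centrifuge, measure at 540 nm and subtract enzyme-free blanks. Enter the strongest substrate clearly above the water control as provisional. Then look for carrier loading by intact MS, expecting the amino acid's mass minus 18.01 Da. Restrict amino acid and ATP to roughly two equivalents, because some domains otherwise add multiple residues.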